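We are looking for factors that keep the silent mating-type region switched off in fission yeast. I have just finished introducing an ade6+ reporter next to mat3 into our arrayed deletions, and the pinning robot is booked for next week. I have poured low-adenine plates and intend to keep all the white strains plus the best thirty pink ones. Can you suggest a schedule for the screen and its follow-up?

Pour adenine-free PMG this week as well, and drop the thirty reserved places. White colonies should identify severe defects, but a pink quota risks wasting most of your follow-up. At the centromere, known silencing genes are about four times as concentrated among moderate growers as among pink strains.

On robot day, pin quadruplicates on no, low and full adenine, including wild type and strong and mild mutants established for your reporter. Begin reading after about five days at 32°C, once the mild control stands out.

Divide growth without adenine into four levels: strong, moderate, just above wild type and wild type. Retain both upper levels in full, whatever their colour.

The advantage is not established at mat3, so score colour that day too and compare known genes divided by total strains for every level. Widen the list if known genes continue below your cutoff.

Spend the following weeks confirming deletions by PCR and measuring native silent-region transcripts. Test transcript-negative candidates with ura4+ at the same position to identify adenine-specific artefacts.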